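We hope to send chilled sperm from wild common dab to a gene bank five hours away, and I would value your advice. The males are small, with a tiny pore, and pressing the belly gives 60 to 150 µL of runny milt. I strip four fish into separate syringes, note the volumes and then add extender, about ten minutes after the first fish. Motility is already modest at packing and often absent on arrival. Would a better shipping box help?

Look at those first ten minutes before buying a box. Runny milt pressed from a small flatfish probably contains urine, which can make sperm use up their brief activity before you pack them. Later cooling cannot restore it, and picking out clean-looking drops sacrifices much of a tiny sample.

Prepare each syringe beforehand with 240 µL of an extender that keeps dab sperm inactive, which is four times your lowest yield. Leave no air at the tip. Suck the milt into it as it comes, including any urine, and mix gently. Whatever you have above 240 µL is milt. Add enough extender to reach four times that amount, so 100 µL of milt needs another 160 µL. Rest the tubes over ice and ship at 4°C. Some loss in transit is still likely, so have the bank recheck motility.

This approach rests on motility in Senegalese sole, and its benefit for dab or for fertility is uncertain. Collect from several males both ways, switching which goes first, and compare them at packing and five hours later.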